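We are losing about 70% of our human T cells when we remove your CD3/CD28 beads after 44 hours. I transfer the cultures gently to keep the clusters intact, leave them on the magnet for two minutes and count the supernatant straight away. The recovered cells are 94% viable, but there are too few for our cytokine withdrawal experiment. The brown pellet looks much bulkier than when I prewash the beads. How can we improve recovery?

Your missing cells are almost certainly in that bulky pellet. At 44 hours, T cells are tightly bound to the beads, so intact clusters get pulled onto the magnet with them. You need to break the clusters up before separation.

Pipette the culture firmly 15 to 20 times with a P1000, avoiding foam, and rinse the well into the same tube. Check a drop under the microscope and continue until you see mostly single cells and free beads. Place it on the magnet for one to two minutes and collect the supernatant with the tube still in place. Then take the tube off, resuspend the pellet just as firmly in 1 to 2 mL of medium and separate again. Do this twice, pool the supernatants and give them a final magnet pass, since leftover beads would keep stimulating during withdrawal. Spin at 300 to 400 g for five minutes and wash twice in cytokine-free medium.

To confirm the cause, look at a little resuspended pellet, where you should see plenty of cells among the beads. Count the dispersed culture before the magnet, the pooled supernatant and the washed cells to locate any remaining loss. Use that first count as your baseline, because the cells will have barely expanded by 44 hours. If it is already low, look for cells left in the well or death during activation.

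If many cells stay attached, check your bead-to-cell ratio. One bead per cell is usually enough, and one per two cells is worth testing. Cells also tend to release more easily at about 72 hours, if your design allows. Where the timing is fixed, plate-bound anti-CD3 coated at 1 to 5 µg/mL with soluble anti-CD28 at 1 to 2 µg/mL avoids beads altogether, though it changes the stimulus.

The bead-bound cells are probably your most strongly activated ones, so withdrawal results may shift once you recover them. I'd avoid pooling the new data with your earlier runs.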